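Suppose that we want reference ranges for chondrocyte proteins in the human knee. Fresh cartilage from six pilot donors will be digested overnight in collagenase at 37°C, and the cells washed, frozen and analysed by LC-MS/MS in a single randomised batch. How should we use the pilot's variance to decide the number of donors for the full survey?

Batch effects are the usual worry, but these samples all run together. More troubling is that the cells stay alive for hours while their surroundings are dismantled. Cells adjust to such treatment, and the adjustment gets recorded as their normal state. Muscle stem cells, for example, switch on stress kinases while enzymes are still freeing them from the tissue.

Here the chondrocytes have a whole night to react. Expect the stress protein HMOX1 to rise about a hundredfold, and FOXO1 and FOXO3 to fall. The ranges for such proteins would be misplaced, and their variance would include differences in how donors' cells tolerate isolation. No number of donors corrects that.

Change the preparation before estimating anything. A short digest with a translation inhibitor won't serve, because signalling and degradation continue. Since living cells aren't needed, fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Then digest at 37°C, with 0.1% pronase for an hour and 0.1% type I collagenase overnight. The tissue still releases its cells, and about 7,000 proteins can be quantified. Calculate donor numbers from the variance of these samples.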